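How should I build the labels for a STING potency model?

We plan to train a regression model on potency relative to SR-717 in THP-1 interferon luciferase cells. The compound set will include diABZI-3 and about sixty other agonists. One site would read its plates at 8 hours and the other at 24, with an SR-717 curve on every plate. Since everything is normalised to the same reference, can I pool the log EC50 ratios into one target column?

Pooling could teach your model the sites' schedules along with the chemistry. A reference cancels the effect of time only when it shifts by the same factor as the test compound. Between 8 and 24 hours in these cells, SR-717's EC50 drops about twofold and diABZI-3's about 100-fold. That compound's label would differ by nearly two log units depending on the hour.

Find out how far this extends through your set. At one site, run full curves at both times in three independent experiments, leaving room for a 100-fold shift and checking both plateaus. Calculate R = EC50(SR-717) / EC50(compound) and test for a change in log R. Where it moves, add a later reading, then consider comparing phospho-STING onset at equally effective doses. A slower start is likely part of the story for diABZI-3.

I would accept pooling for a subset whose ratios proved constant across that window, with errors small enough for your model's purpose. For the set as planned, store the readout time with every label and train on separate 8-hour and 24-hour targets.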